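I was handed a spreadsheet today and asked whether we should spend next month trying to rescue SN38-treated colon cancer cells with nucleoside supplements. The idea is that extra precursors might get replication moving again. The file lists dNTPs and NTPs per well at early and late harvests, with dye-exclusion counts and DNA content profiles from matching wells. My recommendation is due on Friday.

The rescue plan assumes a shortage, so I need to establish that first. SN38 acts on topoisomerase I. If ribonucleotide reductase carries on while forks stall, I would actually expect leftover dNTPs, perhaps mainly dATP and dTTP. The literature is inconsistent enough that I must verify this in our line.

I can't trust amounts per well, because losing cells lowers them regardless of supply. Nor can I automatically switch to dNTP/NTP ratios. SN38 can double or triple NTPs per cell, which would make a stable dNTP look badly depleted. Either mistake could cost us the month.

I will therefore divide summed NTPs by the dye-excluding count first. If treated and control values agree, I can compare their dNTP/ΣNTP ratios. If they differ, I will divide each dNTP by that count instead. I'll lean on the early harvest and see whether crowding into early S phase could explain any shift.

If several dNTPs remain clearly low, I'll recommend a rescue pilot. If most are steady or elevated, I'll advise that these data don't justify the project.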